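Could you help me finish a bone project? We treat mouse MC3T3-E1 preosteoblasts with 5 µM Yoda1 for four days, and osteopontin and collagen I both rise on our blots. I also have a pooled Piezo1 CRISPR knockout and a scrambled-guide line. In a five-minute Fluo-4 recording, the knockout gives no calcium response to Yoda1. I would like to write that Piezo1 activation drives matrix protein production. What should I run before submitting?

The usual approach is to place the flat calcium trace beside the wild-type blots and credit everything to Piezo1. But that trace covers minutes, and four days may let Yoda1 act through other routes. Its slow effects often vanish with channel loss, even at four days, yet they can partly persist. Results differ between labs, so test your own cells.

1. Treat knockout and scrambled cells side by side, each with time-matched vehicle, in at least three independent experiments. Compare their baselines too.
2. Genotype the pool and keep passages low. Confirm the missing calcium response at every passage used, up to your highest dose.
3. Check that ATP still raises calcium and that an unrelated inducer, such as TGF-β for collagen, still works.
4. Across several doses, collect RNA at about three hours and protein through day four. A dose response alone does not demonstrate specificity.
5. Calculate the retained fraction separately for every endpoint: R = log(treated/vehicle in knockout) / log(treated/vehicle in control). This step matters most, because a transcript can lose its response while a protein keeps much of its own. Zero means full dependence and one means none.
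6. Report a confidence interval, since R is unstable when the control barely responds. Test the genotype-by-treatment interaction, matching by experiment.
7. Confirm with siRNA, and test the calcium dependence of early responses with an intracellular chelator such as BAPTA-AM.
8. If a response survives, repeat it in validated null clones before calling it off-target. Pools can retain functional cells, although persistence alone does not mean your knockout failed.

Build the paper on doses and endpoints where controls respond strongly and R is low. Credit Piezo1 only with the portion that its removal eliminates, and do not assume that any residual carries over to mechanical loading.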